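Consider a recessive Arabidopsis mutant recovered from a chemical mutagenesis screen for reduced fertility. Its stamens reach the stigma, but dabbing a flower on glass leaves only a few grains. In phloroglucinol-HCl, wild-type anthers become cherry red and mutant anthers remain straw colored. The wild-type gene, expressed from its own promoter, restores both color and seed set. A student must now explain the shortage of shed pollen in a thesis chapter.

Most people would first argue that the endothecium lacks lignin and so cannot pull the anther open. Yet phloroglucinol reacts mainly with coniferaldehyde residues, a small part of lignin. A straw-colored anther may have normal lignin autofluorescence and open punctually, with little to shed because its pollen has aborted. Complementation leaves this possibility standing, as a gene can influence the two traits separately.

The student should compare at least three plants of each genotype, giving priority to opening and contents.

1. Cut sections across anther stages 11 to 13 and stain them with toluidine blue. Expect an open septum at stage 12 and an open stomium at stage 13. Track pollen throughout, since a full locule at stage 11 does not exclude later loss.

2. Treat intact anthers with Alexander stain, which colors cytoplasm purple and leaves aborted grains as green shells. Dabbed samples cannot separate missing pollen from trapped pollen.

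3. Check surviving grains for three nuclei with DAPI, and germinate them in vitro.

4. View cleared anthers by confocal microscopy at fixed settings, with 405 nm excitation and 420–530 nm collection. An endothecium that still fluoresces suggests changed lignin composition, pending chemical analysis. A dim one supports reduced deposition.

5. Apply wild-type pollen to mutant pistils, where failure to set seed reveals an additional female defect. Cross heterozygotes reciprocally with wild type, and look for fewer than 50% heterozygous progeny as a sign of gametophytic effects.

The chapter may claim failed dehiscence only if anthers remain closed or open late with pollen inside, as in some secondary wall mutants. Timely opening with collapsed grains supports abortion, with staining reported as a separate finding. How often pale anthers mislead is unknown, so even "likely impairs dehiscence" must wait for the first two steps.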